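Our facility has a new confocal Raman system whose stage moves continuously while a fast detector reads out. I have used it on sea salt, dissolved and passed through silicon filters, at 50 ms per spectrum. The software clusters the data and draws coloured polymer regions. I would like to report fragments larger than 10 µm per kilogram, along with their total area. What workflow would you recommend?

Each coloured pixel comes from the instant the laser spends crossing that spot. Over a fragment's middle it samples plenty of polymer, but near the boundary it samples little, and the noisy spectrum often goes unassigned. Regions therefore shrink, break up or disappear, usually lowering the count and cutting area still more.

Base your geometry on a darkfield photograph instead. With the filter held flat and particles well spaced, segment the lightly blurred picture using a local threshold, beginning with 49-pixel windows for big particles and 9-pixel windows for little ones. Refine this until it reproduces several manually annotated fields, particle by particle.

Now stop the stage at each centre, shifting onto solid material for bent shapes, and collect about 20 s for library identification. Total the confirmed fragments and their photographic areas, then divide by the kilograms of salt that the examined area represents.

Other groups have had varying outcomes, so check your system. Superimpose scan and photograph, reunite broken regions, and see what fraction of the confirmed number and area the scan recovered.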